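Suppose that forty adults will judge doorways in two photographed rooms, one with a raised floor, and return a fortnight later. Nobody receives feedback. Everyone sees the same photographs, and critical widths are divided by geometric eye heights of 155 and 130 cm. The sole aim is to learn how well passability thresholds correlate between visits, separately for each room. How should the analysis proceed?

Learning the correct answers is the familiar concern in retesting, but these observers are never told them. A subtler issue is the use of a calculated height in place of an experienced one, which can distort comparisons when the two diverge. Perceived eye level can miss the vanishing point and rise with the floor, so a test of scaling across rooms would need each person's subjective eye height in each.

To mislead, however, the divisor must affect the statistic. Within either room, every threshold is divided by the same positive constant, and this leaves a correlation unchanged. Eye level may well shift, but the answer will be exactly that given by the raw widths.

Keep the geometric ratios, correlate first and second visits for each room, and report both coefficients with confidence intervals.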